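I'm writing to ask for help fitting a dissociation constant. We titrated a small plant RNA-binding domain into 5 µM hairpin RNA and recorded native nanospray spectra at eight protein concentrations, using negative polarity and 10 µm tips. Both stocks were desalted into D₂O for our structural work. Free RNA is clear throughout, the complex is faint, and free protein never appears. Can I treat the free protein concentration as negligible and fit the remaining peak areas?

Repeat several titration points, plus protein alone, in H₂O before fitting anything. Keep concentrations and tip size identical to the D₂O runs. Your free protein may be plentiful, since D₂O can suppress protein and peptide anions almost completely, most likely through sodium adduction. RNA, neutral polysaccharides and extraordinarily acidic proteins largely resist this, so your areas could yield a badly wrong constant.

Collect replicates in both solvents, taking both polarities from each tip with the tuning unchanged. For each species, divide the top peak's signal-to-noise in H₂O by the D₂O figure. Look for a disproportionate negative-mode loss and longer adduct ladders, spaced near 21/z when sodium displaces deuterium. Check the complex separately, because its response is not established.

For the new titration, use H₂O with ammonium acetate and tips around 1 µm. Those tips and that salt also lessen the problem if D₂O is unavoidable. In-source activation helps too, but risks dissociating the complex you are measuring.

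Don't rescale the old areas. Protein can also mask RNA in H₂O, so confirm the affinity in solution, for example by calorimetry.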